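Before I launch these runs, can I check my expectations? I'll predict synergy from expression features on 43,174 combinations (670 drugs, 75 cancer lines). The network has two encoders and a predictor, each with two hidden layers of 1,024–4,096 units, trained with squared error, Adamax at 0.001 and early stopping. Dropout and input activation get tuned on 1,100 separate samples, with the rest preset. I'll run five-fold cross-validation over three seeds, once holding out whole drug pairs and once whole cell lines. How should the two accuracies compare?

A cell in a synergy screen is plated, settles, meets two drugs and spends days adapting or dying. Its expression features usually describe an earlier state or a separate culture, so they capture that response only partly. This limits both evaluations, but unequally. When a drug pair is withheld, the same line has already revealed its vulnerabilities in hundreds of other combinations, and the individual drugs have usually appeared with other partners. When a line is withheld, its response must be inferred from only about 60 training lines, however many combinations they supply.

The preset architecture and optimiser could affect accuracy, but to reverse the comparison they would have to penalise one split much more than the other. Wide, shallow networks with a sensible learning rate, tuned dropout and early stopping usually perform similarly across nearby settings. Both splits also share those settings, and extra width cannot supply missing cellular diversity.

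Accuracy should therefore be higher for held-out drug pairs, with lower correlation, larger error and more variation between folds for held-out cell lines. The latter should retain some skill, because familiar pairs carry their average synergy into new lines. The runs can proceed as planned.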